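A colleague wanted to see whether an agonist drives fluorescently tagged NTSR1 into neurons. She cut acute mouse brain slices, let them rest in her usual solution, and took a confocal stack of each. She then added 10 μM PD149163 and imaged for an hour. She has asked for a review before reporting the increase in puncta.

Reported as it stands, that increase may understate the response. Cutting probably releases neurotensin, which internalizes receptors before the first image, raising baseline puncta and leaving fewer receptors on the surface. She should repeat the experiment with slices recovered and held in the reversible antagonist SR48692 at 1 μM. Each slice should enter drug-free ACSF only at imaging, for a baseline stack followed by agonist. Carryover does not prevent a clear response to 10 μM PD149163. The benefit has not been quantified, so she should include ordinarily recovered slices for comparison.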